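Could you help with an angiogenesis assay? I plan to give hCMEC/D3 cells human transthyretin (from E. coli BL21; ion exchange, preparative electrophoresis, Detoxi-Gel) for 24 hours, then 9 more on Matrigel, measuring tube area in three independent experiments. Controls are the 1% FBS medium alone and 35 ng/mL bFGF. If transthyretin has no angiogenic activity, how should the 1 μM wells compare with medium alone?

The 1 μM wells should look like medium alone, with tube area the same within experimental scatter. Expect some network in both, because hCMEC/D3 cells form cords on Matrigel even in low serum, while bFGF should give clearly more.

With a protein made in E. coli, it is natural to wonder whether bacterial carryover, especially endotoxin, could stimulate tubes by itself. The amounts make that unlikely here. Transthyretin at 1 μM is about 55 μg/mL as tetramer. If the finished preparation retained roughly 1 to 10 endotoxin units per milligram, a reasonable assumption after dedicated removal, the wells would receive about 5 to 55 pg/mL. Effects on tube formation generally call for nanograms per millilitre or more. Reaching even 1 ng/mL would take nearly 200 units per milligram surviving ion exchange, preparative electrophoresis and a polymyxin resin designed to capture it. The first two steps should also leave too little of any bacterial protein to act as a meaningful stimulus.

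Run the comparison as planned, expressing tube area relative to medium alone within each experiment and treating the three experiments as your replicates. Inactive transthyretin should come out near 100% of control, with no consistent shift in either direction, and a rise with bFGF will confirm that the cells were able to respond.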